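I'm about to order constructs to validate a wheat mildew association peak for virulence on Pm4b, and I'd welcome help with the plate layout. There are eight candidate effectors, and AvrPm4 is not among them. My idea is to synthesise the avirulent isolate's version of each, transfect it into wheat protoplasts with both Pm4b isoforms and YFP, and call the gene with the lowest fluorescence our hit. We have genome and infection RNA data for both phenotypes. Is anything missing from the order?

Yes, you will probably need AvrPm4 and the virulent isolate's version of every candidate. Your layout finds recognised effectors, but natural virulence on Pm4 maps mainly to SvrPm4, which suppresses the response to AvrPm4. With Pm4b alone it causes no death, so you would score it as a miss.

First, use your existing data to inspect AvrPm4 in a few isolates of each phenotype. Confirm its position, reading frame and expression. Should its variation follow virulence, begin with pairwise tests. If it sits outside the peak and both groups express it intact, as I expect, build the first plate to detect rescue.

Second, get the killing reaction working. Use 0.5 pmol of each Pm4b isoform plasmid, 3 pmol of AvrPm4 and 3 pmol of YFP. Keep the receptor dose low and include receptor-only wells, since transient Pm4b-V2 is partly active without an effector. Stay in wheat cells, because the pair doesn't kill Nicotiana benthamiana leaves and you would have nothing to rescue there.

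Third, give each candidate four treatments, all with YFP and made up to equal DNA with GUS plasmid:

- Combine Pm4b with the avirulent allele.
- Combine Pm4b with the virulent allele.
- Combine Pm4b and AvrPm4 with the avirulent allele.
- Combine Pm4b and AvrPm4 with the virulent allele.

The last two matter most. Compare them with Pm4b plus AvrPm4 only, across independent protoplast preparations. A suppressor hit is brighter with the virulent allele and shows no such recovery with the avirulent one.

Finally, include SvrPm4 from GBR_JIW2, which reduces death, and from CHE_96224, which doesn't. That contrast is secure in cells stably overexpressing Pm4b, so let these controls tell you whether it carries over to your transfected receptor. Don't assume other SvrPm4 variants suppress until you have tested them.

Unless the AvrPm4 check surprises you, order all sixteen candidate alleles, AvrPm4 and the two controls.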